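A sample's dimensions can slip into a measurement and be mistaken for its behaviour. Today's reading offered a possible case. Lung cells grown in air make surface liquid of differing depths, and inhalable particles possibly take longer to traverse a deep layer. The cells beneath then get labelled slow transporters, unless someone measures the liquid too.

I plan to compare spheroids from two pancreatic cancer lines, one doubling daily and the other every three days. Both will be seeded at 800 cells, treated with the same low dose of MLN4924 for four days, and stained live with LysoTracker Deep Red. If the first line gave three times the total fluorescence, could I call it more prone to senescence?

Living mass could do to my comparison what liquid depth may do to theirs, though by a different route. The faster line will probably finish with more tissue, especially if it resists the drug. I might call it more senescent precisely because it kept growing.

In drug-treated prostate spheroids, total Deep Red is effectively a viability signal: it comes from the living outer layers and falls with dose in step with ATP, showing no senescence hump. That is grounds for checking my lines. I'll run a dose series in each, normalise to its own vehicle, and record area, mean intensity and same-well ATP. If dye and ATP decline with EC50 values within about twofold, I'll read the total as viability, compare drug sensitivity only after correcting for growth rate using pretreatment ATP, and leave senescence to an independent marker.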